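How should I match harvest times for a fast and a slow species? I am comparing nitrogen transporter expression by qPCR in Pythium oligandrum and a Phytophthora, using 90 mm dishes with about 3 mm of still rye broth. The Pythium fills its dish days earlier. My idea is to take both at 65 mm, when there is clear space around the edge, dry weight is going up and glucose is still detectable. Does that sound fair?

Match them on the free amino acids left in the liquid. Your target covers (65/90)², or 52%, of the dish, which is probably too late. Expect roughly half the amino acids to be gone at 20% coverage, just 40 mm across. Growth continues after they run out, and glucose cannot tell you about nitrogen. Your genera also respond differently to shortage, so the error will not cancel.

Keep batch and depth constant, and sample trial dishes of each species from 10% to 80% coverage. Filter, precipitate protein, and run ninhydrin with glycine standards, remembering that it also detects ammonium. An amino acid analyzer separates the two. Divide by the value for uninoculated broth, and pick a size leaving about half or more. Pool mats if necessary, and watch the Pythium, which could use up the remainder within a day.

Then freeze and test broth from every dish you harvest. Set your limits first; 40–70% remaining is plausible, although untested. Check that both species have similar residual levels, and report them with your qPCR.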